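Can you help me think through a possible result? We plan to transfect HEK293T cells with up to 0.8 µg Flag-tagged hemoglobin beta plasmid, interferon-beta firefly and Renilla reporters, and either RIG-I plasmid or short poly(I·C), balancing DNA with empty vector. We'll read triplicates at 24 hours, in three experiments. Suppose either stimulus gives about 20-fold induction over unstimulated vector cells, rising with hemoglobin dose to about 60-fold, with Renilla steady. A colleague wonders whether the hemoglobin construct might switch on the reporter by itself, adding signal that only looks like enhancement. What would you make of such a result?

Your colleague's idea can be sized from the numbers. Taking unstimulated vector cells as 1 unit, the stimulus gives 20 and the stimulus plus hemoglobin gives 60. For simple addition to explain that, the construct alone would have to induce the reporter about 40-fold, twice as strongly as RIG-I or poly(I·C).

Following the construct through the cell, I see no likely source for that much signal. It enters as DNA, but total DNA is balanced and HEK293T cells have very little cGAS-STING activity. It becomes ordinary capped mRNA, a poor RIG-I ligand. Stray transcripts might stimulate overexpressed RIG-I a little, but would hardly outdo poly(I·C) in cells with only endogenous sensor. It then becomes beta globin, which without its alpha partner may partly aggregate or be degraded. That could cause mild stress, but strong interferon-beta promoter activity requires IRF3 activation. Even a threefold rise in baseline would add only 2 of the 40 extra units.

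From the promoter onward, the signal becomes firefly enzyme, then light, then a ratio. A falling denominator could mimic enhancement, but your Renilla is steady, which also argues against large changes in uptake, survival, general expression or lysis. Any heme-loaded globin carried into the lysate should be far too dilute to distort the light readings threefold.

I would read the result as a dose-dependent, roughly threefold enhancement of RIG-I pathway-driven interferon-beta promoter activity by overexpressed hemoglobin beta. Include hemoglobin-only wells at the top dose to answer your colleague directly, and expect them to sit near baseline. The result would not yet tell you where in the pathway hemoglobin acts, so endogenous IFNB1 mRNA, RIG-I levels and IRF3 phosphorylation would be sensible next measurements.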